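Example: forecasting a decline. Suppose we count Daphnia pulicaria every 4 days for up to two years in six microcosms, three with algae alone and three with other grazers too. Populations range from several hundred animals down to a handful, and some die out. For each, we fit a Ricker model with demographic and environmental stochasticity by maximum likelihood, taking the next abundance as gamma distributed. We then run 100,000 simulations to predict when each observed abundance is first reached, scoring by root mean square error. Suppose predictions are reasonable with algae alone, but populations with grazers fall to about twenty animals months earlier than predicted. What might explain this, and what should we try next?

The gamma distribution is continuous and never gives exactly zero, which makes it an imperfect description of the last few animals. That matters little at twenty, however, and the algae-only fits share the approximation, so it is unlikely to explain an error of months confined to the grazer microcosms.

The more likely explanation is competition. A single-species Ricker model treats each environmental shock as independent, whereas rival grazers can depress the food supply for many consecutive censuses. Runs of poor growth bring a population down much sooner than scattered bad intervals do. If competitors increase steadily, the average growth rate will also fall, which constant parameters cannot capture.

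We should inspect the residuals for autocorrelation and trends, then add autocorrelated noise, such as moving-average terms, or grazer abundance as a covariate if it was recorded. After refitting, we can repeat the simulations and compare root mean square errors, preferably on data withheld from fitting. An improvement mainly in the grazer microcosms would support competition as the cause of the early declines.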